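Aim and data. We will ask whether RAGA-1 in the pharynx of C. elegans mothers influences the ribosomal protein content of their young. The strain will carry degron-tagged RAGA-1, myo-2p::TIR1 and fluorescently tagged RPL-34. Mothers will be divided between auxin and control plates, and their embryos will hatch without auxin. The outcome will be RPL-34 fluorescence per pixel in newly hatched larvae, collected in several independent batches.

Analysis. Germline driver choice matters when the degron-tagged protein must itself fall in hatchlings: maternal auxin lowers their RPS-26 with sun-1p::TIR1, but not with a gld-1p line. Our degradation target is in the mother's pharynx, and offspring RPL-34 is a downstream readout. Depleting pharyngeal RAGA-1 through myo-2p lowers that readout without any germline driver. We will therefore retain myo-2p. Within each batch, we will divide mean background-corrected fluorescence in the offspring of treated mothers by that from untreated mothers of the same strain, and report the average ratio with its confidence interval.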